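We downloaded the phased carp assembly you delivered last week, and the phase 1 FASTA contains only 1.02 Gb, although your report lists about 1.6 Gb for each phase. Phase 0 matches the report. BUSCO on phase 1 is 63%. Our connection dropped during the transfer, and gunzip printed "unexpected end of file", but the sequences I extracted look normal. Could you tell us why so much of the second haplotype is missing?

Your copy of phase 1 is almost certainly incomplete because the download was interrupted. The message "unexpected end of file" means that gunzip ran out of data before the end of the archive. Everything up to that point decompresses correctly, which is why the sequences look normal. The numbers agree too: 1.02 Gb is about 64% of 1.6 Gb, closely matching your 63% BUSCO score.

Please delete the extracted FASTA and download the compressed phase 1 file again. If your connection is unreliable, use wget -c or curl -C - -O with the download link, as both can resume after a drop where the server supports it. Check that you have a few gigabytes of free disk space as well.

Before extracting, run gzip -t on the new file, which prints nothing if the archive is intact. If you have a checksum from the delivery, compare it with the output of md5sum. Then run seqkit stats -a on the FASTA and confirm that the total length, sequence count and N50 match the report. You should see about 1.6 Gb, and BUSCO should be close to the phase 0 score with the same lineage and settings. A high proportion of duplicated BUSCOs is expected in common carp and its polyploid relatives because of their ancestral genome duplication. It's worth running the same integrity check on any other files from that transfer.

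Anything you built from the partial file, including indexes, alignments and annotations, will need to be rerun. Remove the old .fai and aligner indexes first, because some tools will reuse them without warning. Work based only on phase 0 is unaffected.

If a fresh, uninterrupted download gives the same error, or passes the test but is still short, the problem may be with the copy on our server. In that case, send us the file's size in bytes and its md5sum so that we can compare it with the original and provide a replacement.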